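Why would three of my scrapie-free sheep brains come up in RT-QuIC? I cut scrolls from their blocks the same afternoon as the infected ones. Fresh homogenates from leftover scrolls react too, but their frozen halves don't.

Most likely prions carried over from the infected blocks on the blade, holder or forceps. Clean frozen halves argue against infection, and reactive leftover scrolls put the problem at or before cutting.

Treat the holder and tools with 2% available chlorine bleach for an hour, or 2 M NaOH for steel, then rinse. Recut the three blocks before any positives, changing gloves for each. Trim well in with a new blade, then cut scrolls with another, since trimming can contaminate the first. Include a blank wax block, and test tenfold dilutions.

If the recuts are flat, it was carryover, so discard the old scrolls. If they still react, suspect contamination during tissue processing or, if only in scattered wells at 10⁻² or 10⁻³ tissue, spurious reactions from concentrated paraffin brain. For those, check the dewaxing and use the dilution that best separates known positive and negative sheep blocks, trying 10⁻⁴ (1:1,000 of 10% homogenate) first. Meanwhile, trust the frozen results.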